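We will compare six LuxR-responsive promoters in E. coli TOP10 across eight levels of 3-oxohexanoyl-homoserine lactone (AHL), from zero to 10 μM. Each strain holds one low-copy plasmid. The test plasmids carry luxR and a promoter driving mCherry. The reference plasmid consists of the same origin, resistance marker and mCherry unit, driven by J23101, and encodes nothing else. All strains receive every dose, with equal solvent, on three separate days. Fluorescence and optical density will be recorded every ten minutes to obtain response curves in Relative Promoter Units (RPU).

Dosing a J23101 reference causes trouble when the same cells also contain LuxR, since the combination can repress that promoter and inflate RPU. In this design luxR is confined to the test plasmids, and AHL alone does not repress J23101. We will therefore use ordinary normalization against the identically treated reference.

1. We will subtract the medium blank from optical density (OD), and the signal of nonfluorescent cells at comparable density from fluorescence (F).
2. We will identify exponential growth in each well from the linear portion of log OD against time. Wells that fail to grow or show optical artifacts will be excluded and listed.
3. Within that window, we will calculate the mean synthesis rate per cell as S = (dF/dt)/OD, and average technical replicates within each day.
4. For each promoter and dose, we will calculate RPU = S(test)/S(reference at that dose), using wells from the same plate. The shared backbone and mCherry unit allow this ratio to reflect promoter activity.
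5. We will fit each day's values to RPU = b + (m − b) × A^n/(K^n + A^n). Here A is the AHL concentration, b is basal activity, m is maximal activity, K is the half-maximal concentration and n is the Hill coefficient. Curves that do not reach a plateau will be flagged, because m and K will be poorly constrained.
6. We will summarize each parameter by its mean and standard deviation across days, and compare the promoters on basal activity, maximum and sensitivity.

Only the test strains bear the cost of expressing LuxR. That cost is expected to be small with a low-copy reporter, and all six carry the same cassette, so no adjustment is planned. The report will give the host, backbone, medium and temperature, and will state that the reference lacked LuxR and received the same AHL doses as the test cultures.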